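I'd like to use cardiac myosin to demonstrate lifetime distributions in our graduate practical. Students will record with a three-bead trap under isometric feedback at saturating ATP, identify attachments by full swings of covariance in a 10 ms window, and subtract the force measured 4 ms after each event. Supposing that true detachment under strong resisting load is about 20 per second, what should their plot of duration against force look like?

The same inferred endpoint will set both coordinates of each point, since it stops the timer and locates the zero reference. If the sign of an ending can appear in mid-event, the time comes out short, and the reference contains the very quantity being measured.

True lifetimes at that load should scatter roughly exponentially, with a 50 ms time constant. Under feedback, however, covariance sometimes makes a brief full swing without detachment, possibly from a conformational change in the bound motor. The fragment before it has one loaded force subtracted from another. Wherever this happens, expect fewer long, high-force points and extra points near zero force. I can't say how many, but students could read them as weak, fleeting attachments.

Have them lay the candidates over the motor-bead force trace before rejecting or measuring any. They should merge across gaps that both last under 20 ms, twice the window, and show no return to baseline, leaving all other gaps alone. They can then discard events under 20 ms and plot the rest, taking each baseline after the final detachment, once you have confirmed that force relaxes within 4 ms on your instrument.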